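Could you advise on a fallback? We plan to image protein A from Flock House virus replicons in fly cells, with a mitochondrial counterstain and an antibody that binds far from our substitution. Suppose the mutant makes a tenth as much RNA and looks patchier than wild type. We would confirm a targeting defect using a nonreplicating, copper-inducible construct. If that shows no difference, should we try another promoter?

Altered antibody binding would be the usual worry, but your epitope lies well away from the change. I'm more interested in the fact that you are judging the layout of something that is also running slowly. When a process builds its own workplace, slowing it by any means may change the picture, and stopping it may give a different picture again.

Your patches could therefore be ordinary weak replication, mistaken for faulty targeting. Equally, the inducible construct could hide a real fault that appears only during replication. A second expression system might reveal a difference, but either outcome would still need checking in replicating cells. For one hepatitis C NS5A mutant, reports from different expression systems conflict, for unknown reasons. Experience is mixed across labs, so you'll need to find out whether protein A is similarly awkward.

Go back to replicons and add two mutants, altered in a functionally separate region, that are also down tenfold. Verify similar RNA and protein A levels at the hour you fix. Image them with your mutant, wild type and a polymerase-dead control, and score patchiness separately from brightness. If the weak controls are patchy too, a targeting defect remains unproven. If they look like wild type, your pattern needs more than poor replication to explain it.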